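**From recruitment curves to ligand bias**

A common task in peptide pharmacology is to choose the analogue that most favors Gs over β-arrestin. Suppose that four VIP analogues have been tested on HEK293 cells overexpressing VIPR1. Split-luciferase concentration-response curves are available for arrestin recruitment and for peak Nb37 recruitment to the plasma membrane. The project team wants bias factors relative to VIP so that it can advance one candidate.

The Gs curves must first be remeasured. Surface Nb37 recruitment also reflects VIPR1's activation of Gq/11, especially at the early peak, so an analogue that drives Gq/11 well could appear falsely Gs-biased.

Preincubate cells with the Gq/11 blocker YM-254890 (1 µM, 30 minutes, 37°C) and maintain it during recording. Divide each well by its mean baseline, subtract the similarly normalized, inhibitor-treated vehicle response, and calculate bias from what remains. Evidence for this effect comes from high agonist concentrations, so include 0.1% DMSO controls across each dilution series to check its extent.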